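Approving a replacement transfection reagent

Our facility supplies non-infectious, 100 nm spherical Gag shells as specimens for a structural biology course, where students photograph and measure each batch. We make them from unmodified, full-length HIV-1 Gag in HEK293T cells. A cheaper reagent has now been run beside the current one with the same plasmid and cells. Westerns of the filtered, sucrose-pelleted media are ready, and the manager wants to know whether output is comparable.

Both cultures express unmodified Gag already seen to form shells in these cells.

1. Use the pellet bands as usual. Electron microscopy is essential for untested mutants, which can pellet strongly without making particles, but this comparison involves no mutant.
2. Quantify unsaturated bands from equal culture volumes, so that signal tracks output.
3. Calculate 100 × (new reagent pellet) / (current reagent pellet), because the manager needs yield per culture.
4. Approve the reagent if yields stay comparable across independent transfections, since single runs vary.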